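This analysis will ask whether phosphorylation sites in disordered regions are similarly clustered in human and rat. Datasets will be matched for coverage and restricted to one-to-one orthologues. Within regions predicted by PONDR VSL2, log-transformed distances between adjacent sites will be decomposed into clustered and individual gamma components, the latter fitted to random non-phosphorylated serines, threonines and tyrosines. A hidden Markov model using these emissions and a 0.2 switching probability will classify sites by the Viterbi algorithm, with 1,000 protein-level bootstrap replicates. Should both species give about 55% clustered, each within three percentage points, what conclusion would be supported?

The first consideration is whether the model could impose the agreement. A symmetric switching probability of 0.2 implies equal long-run occupancy of the two states, so uninformative emissions could give similar fractions in any two datasets. However, this requires the gamma components to overlap heavily. Sites a few residues apart and sites tens of residues apart give quite different likelihoods, so the distances should drive most assignments. The setting may shift the absolute percentage, but it is unlikely to conceal a large species difference.

A second consideration is detection. Deeper sampling shortens the distances between known sites, and mass spectrometry tends to find neighbours on the same peptide. Distorting the comparison would require these effects to differ substantially between species, which matching coverage and restricting to orthologues largely prevents. Using serines, threonines and tyrosines as the reference also allows for the uneven spacing of phosphorylatable residues.

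If each three-point margin is a 95% bootstrap interval, the difference between species is about zero, with a margin of roughly four points assuming independence. Positive correlation between orthologues would narrow a paired interval.

The supported conclusion is therefore that human and rat show a similar overall degree of clustering, with a little over half of the detected sites in predicted disordered regions classed as clustered under this model. Differences much beyond four points are disfavoured. This is consistent with conserved organization of phosphorylation, although conservation of particular sites or clusters would require comparing aligned positions.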